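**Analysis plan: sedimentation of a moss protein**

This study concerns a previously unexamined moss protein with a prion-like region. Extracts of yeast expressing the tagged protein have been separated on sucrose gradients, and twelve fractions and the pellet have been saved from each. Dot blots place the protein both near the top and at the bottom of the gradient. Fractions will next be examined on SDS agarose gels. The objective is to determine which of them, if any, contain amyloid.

Every fraction, including the pellet, will be scored from both an unheated and a boiled aliquot, and a polymer smear in either will count as evidence of amyloid. Collapse to monomer will not be required. Resistant amyloid can survive boiling in part, or remain outside the gel until heated, so conventional scoring could wrongly exclude the heaviest fractions.

Aliquots in 1% SDS and 50 mM DTT will spend 7 minutes at room temperature or in boiling water. Pairs will share a 1.8% agarose, 0.1% SDS gel with soluble and heat-sensitive amyloid controls, and the wells will be blotted. Runs in which the amyloid control fails to collapse will be repeated.

Smears abolished by heat will be classed as conventional, and those retained or revealed by heat as heat-resistant. Pairs showing only monomer will be recorded as "not detected." Pairs without migrating protein will prompt recovery and transfer checks.

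Because heat-dependent entry has little precedent, assignments will remain provisional until cellular assemblies show both thioflavin T staining and hexanediol resistance.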